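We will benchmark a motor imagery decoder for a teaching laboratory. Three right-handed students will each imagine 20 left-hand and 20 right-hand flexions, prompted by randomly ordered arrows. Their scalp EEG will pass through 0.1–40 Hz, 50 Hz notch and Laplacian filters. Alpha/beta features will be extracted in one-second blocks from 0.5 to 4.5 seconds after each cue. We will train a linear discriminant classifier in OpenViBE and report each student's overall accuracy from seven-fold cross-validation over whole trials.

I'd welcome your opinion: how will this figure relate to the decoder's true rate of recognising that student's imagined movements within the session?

On each trial, the student sees an arrow, interprets it and begins imagining. Over the next second or so, alpha and beta power falls over the opposite sensorimotor cortex, and it generally stays reduced while imagery continues. The arrow could itself evoke a direction-specific response or glance, but starting at 0.5 seconds excludes most of that transient. Laplacian filtering and alpha/beta features further reduce slow, widespread eye signals, so these are unlikely to dominate four seconds of data.

A classifier might also favour one hand. With 20 trials per side, however, there is no majority class to exploit, and overall accuracy equals the average of the two hands' recognition rates. Always answering left would score 50%. Rates of 90% and 60% would give 75%, which is still the correct overall rate. A confusion matrix would reveal the asymmetry without changing that figure.

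Neighbouring blocks from one trial share much the same brain state and could inflate accuracy if divided between training and testing. Holding out whole trials prevents this, while random cue order keeps fatigue and electrode drift from systematically tracking either hand.

The cross-validated figure should therefore be an approximately unbiased estimate of that student's within-session recognition rate, perhaps slightly low because each model trains on only about 34 of the 40 trials. It will be imprecise, with a rough 95% margin of 10–15 percentage points near 70% accuracy, but it is a sound teaching benchmark.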